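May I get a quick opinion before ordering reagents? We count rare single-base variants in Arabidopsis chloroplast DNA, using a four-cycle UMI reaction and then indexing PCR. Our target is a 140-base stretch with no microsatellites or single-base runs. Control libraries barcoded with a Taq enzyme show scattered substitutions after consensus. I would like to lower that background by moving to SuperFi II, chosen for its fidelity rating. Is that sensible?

Yes, order it. I would hesitate if you were reading repeat lengths, because fidelity does not reliably predict stutter. Even proofreading enzymes with DNA-binding domains can be about twofold apart on repeats, and consensus carries the barcoding enzyme's disadvantage through to the final counts.

Your target has no repeats, however, and your background consists of substitutions, which are exactly what a fidelity rating addresses. Put SuperFi II in the UMI reaction, run your normal control to confirm on-target yield and establish the new background, and proceed. You do not need a stutter comparison.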